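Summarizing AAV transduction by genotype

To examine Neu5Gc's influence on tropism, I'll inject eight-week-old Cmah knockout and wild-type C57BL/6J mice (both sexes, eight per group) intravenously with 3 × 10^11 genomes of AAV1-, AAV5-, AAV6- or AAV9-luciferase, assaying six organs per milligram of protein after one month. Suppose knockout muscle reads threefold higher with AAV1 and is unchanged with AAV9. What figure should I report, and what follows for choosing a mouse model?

CMAH converts CMP-Neu5Ac to CMP-Neu5Gc before sialic acid is attached to glycans. Knockout mice therefore carry Neu5Ac where wild-type mice would carry Neu5Gc, as humans do. AAV1 attaches to α2-3 and α2-6 linked sialic acids, whereas AAV9 uses terminal galactose. Luciferase per milligram of protein measures the resulting transgene expression.

Could the knockout also change the amount or linkage of sialic acid enough to explain the result? Linkages are set by sialyltransferases, which remain intact and accept either donor, so the main change is substitution of one sialic acid for another, with any linkage shifts likely to be modest. A large change in sialylation would also alter exposed galactose and should move AAV9, which is unchanged. Any small secondary shift is part of lacking CMAH in any case, and would not alter the choice of model.

Report a **threefold increase in AAV1 muscle transduction in knockout relative to wild-type mice**, measured as luciferase activity per milligram of protein. Give it as a ratio of geometric means with a 95% confidence interval, showing individual mice, beside the AAV9 ratio of about one.

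The result indicates that wild-type mice, with their Neu5Gc, underestimate AAV1 muscle transduction on a human-like sialic acid background. Choose the Cmah knockout for AAV1 muscle studies intended to inform human use. For AAV9 in muscle, these data give no reason to move away from wild-type mice.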